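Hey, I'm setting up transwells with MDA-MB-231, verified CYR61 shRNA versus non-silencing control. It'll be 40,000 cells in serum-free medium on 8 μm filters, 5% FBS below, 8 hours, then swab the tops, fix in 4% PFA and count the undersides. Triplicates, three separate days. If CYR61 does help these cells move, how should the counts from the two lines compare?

The counts reflect how many cells are available as well as how well they move, so consider whether silencing slows division. MDA-MB-231 cells double in roughly 30 hours, giving at most about 20% growth in eight hours. Even complete arrest in the knockdown would lower its relative count by only about 17%, and with so little serum the realistic difference is a few percent. That couldn't explain a substantial drop.

The FBS also does a second job by coating the filter with adhesive proteins such as vitronectin, which could partly substitute for CYR61 as an integrin ligand. But both lines meet the same surface, and it would have to replace nearly all of CYR61's contribution to erase the difference, which there's no particular reason to expect. Swabbing and PFA come after migration and should treat both lines alike.

If CYR61 helps these cells move, you should count fewer knockdown cells than control cells on the undersides, consistently across the three days. Expect a partial reduction, since silencing is incomplete and other motility pathways remain. Run it as planned and express each day's knockdown count relative to that day's control.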